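Dear student,

An antibody added to living endothelial cells is meant to mark where they release a clotting protein. It also pins that cargo in place. Add an actin-disrupting drug, and secretory granules fuse together far more often, probably because membrane retrieval stalls. Either alone does little, so the drug gets the blame. A label can thus join in the process under study, and putting it in the controls needn't cancel its effect. Now to your project.

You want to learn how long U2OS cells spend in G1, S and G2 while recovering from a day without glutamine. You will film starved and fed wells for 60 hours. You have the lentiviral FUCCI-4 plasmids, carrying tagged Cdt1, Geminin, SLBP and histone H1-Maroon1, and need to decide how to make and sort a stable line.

Think of the tagged histone as your antibody, and starvation as your drug. Stable H1-Maroon1 can impair U2OS proliferation even alone, perhaps by upsetting chromatin, so your fed baseline could be slow. Whether it also worsens recovery is unknown, but if so, you would charge that delay to glutamine.

The antibody can be postponed until after fixation. Your marker can go altogether, because it reports mitotic condensation, and the other three identify your phases. Check the map, cut it out with EcoRI, religate and sequence before packaging. Add a different resistance cassette to each vector and select for both. At least 48 hours after splitting, sort cycling cells, taking G1 as low Geminin, moderate SLBP and modest Cdt1. Leave behind those brightest for Cdt1 and SLBP, which are often quiescent or senescent and could pass for failures to recover.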